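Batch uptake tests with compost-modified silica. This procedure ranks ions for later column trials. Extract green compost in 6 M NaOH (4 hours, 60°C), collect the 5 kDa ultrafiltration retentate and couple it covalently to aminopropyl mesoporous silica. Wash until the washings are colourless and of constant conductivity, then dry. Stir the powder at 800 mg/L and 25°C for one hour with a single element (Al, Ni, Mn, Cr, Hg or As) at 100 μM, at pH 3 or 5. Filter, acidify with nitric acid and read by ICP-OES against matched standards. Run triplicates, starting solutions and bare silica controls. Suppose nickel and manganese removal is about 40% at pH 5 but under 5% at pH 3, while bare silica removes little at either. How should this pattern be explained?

I expect this humic-like coating to bind metals mainly through carboxyl groups, which ionize substantially between pH 3 and 5. Removing 40% of 100 μM with 0.8 g/L requires about 50 μmol/g, a plausible loading.

If that reading proved wrong despite good controls, I would suspect pH drift. Residual amines could consume protons in a way that bare silica cannot reveal, and filtration would count precipitated metal as uptake. However, hydroxide precipitation here needs roughly pH 8 for nickel and above 9 for manganese, so their similar removal argues against it. A smaller drift could enhance binding, so I would record the final pH.

I also wonder whether leftover aminopropyl groups bind the metals themselves. They are overwhelmingly protonated at both pH values, and amine binding would strongly favour nickel over manganese, so that fits poorly too.

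I would explain the pattern as competition between protons and metal ions for the compost-derived sites. At pH 3, the carboxyls are mostly protonated and the positively charged amines repel Ni²⁺ and Mn²⁺. At pH 5, more carboxylates are available for ion exchange and complexation, making it the better condition for column trials with both metals.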